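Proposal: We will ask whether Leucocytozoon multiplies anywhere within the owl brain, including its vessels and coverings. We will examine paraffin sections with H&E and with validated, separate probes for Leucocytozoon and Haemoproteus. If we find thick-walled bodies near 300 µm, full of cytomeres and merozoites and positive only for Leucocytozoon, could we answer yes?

Review: Coinfection is the natural objection, but your separate probes answer it. I also considered that objects recognised by their contours may be something else, as stained blobs among pollen can be mistaken for viable grains. Indeed, your bodies might be either megalomeronts or vessels packed with ordinary meronts, and confusing those would spoil a count of stages.

For that to mislead you, however, the alternatives would have to give different answers. Both are multiplying stages, and your question expressly includes vessels. Whichever wall surrounds them, the cytomeres and merozoites show division, and the probe identifies the genus.

Proceed with H&E and hybridization as planned. With that result, you can report that Leucocytozoon multiplies asexually within the brain.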